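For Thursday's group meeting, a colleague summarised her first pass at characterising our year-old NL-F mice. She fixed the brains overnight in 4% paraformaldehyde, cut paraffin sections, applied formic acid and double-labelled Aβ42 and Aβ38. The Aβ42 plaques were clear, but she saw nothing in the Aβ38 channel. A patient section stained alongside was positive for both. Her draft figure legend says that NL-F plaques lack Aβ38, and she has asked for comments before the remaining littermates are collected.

The legend claims more than this preparation can show. In NL-F mice, Aβ38 can be undetectable after paraformaldehyde and formic acid even when it is present in plaques. Neither control excludes this. Human plaques tolerate similar treatment, so the patient section only confirms that the staining works, and Aβ42 is largely insensitive to the choice of fixative.

She should perfuse a few littermates with PBS and immediately fix one hemisphere for a day in Bouin's fluid and the other in paraformaldehyde. Bouin's, which yields solid plaques, contains saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Picric acid must stay wet because it is explosive when dry. Both halves should then be embedded, treated as dewaxed sections with 98% formic acid for four minutes, double-labelled and photographed with unchanged settings.

Support for this effect is qualitative, which makes her own pairs valuable. If Aβ38 appears with Bouin's, she should use that fixative from then on. Meanwhile, the legend should say that Aβ38 was not detected and that this may be artefactual.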